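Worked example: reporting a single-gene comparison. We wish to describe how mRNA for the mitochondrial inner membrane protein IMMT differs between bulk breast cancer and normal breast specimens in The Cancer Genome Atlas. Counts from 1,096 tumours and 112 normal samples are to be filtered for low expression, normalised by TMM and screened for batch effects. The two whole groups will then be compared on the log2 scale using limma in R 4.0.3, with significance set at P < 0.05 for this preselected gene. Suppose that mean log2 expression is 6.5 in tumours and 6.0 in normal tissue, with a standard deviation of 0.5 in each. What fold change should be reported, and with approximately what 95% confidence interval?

Report IMMT mRNA as about 1.41-fold higher in tumours, with a 95% confidence interval of approximately 1.32 to 1.51.

The log2 difference is 6.5 − 6.0 = 0.5, so the ratio of geometric means is 2^0.5 = 1.41. The standard error of the difference is 0.5 × √(1/1,096 + 1/112), or about 0.050. Taking 1.96 standard errors on either side gives 0.40 to 0.60 log2 units, and raising 2 to these limits gives the interval above. With so many samples, limma's variance moderation changes almost nothing. The t statistic is about 10, so P is far below 0.05, and one preselected gene needs no multiplicity correction.

Does it matter that most normal specimens come from patients who also supplied a tumour? Only about a tenth of the tumours have a partner, so even a within-patient correlation of 0.5 would reduce the standard error of this difference by only about 5%, barely moving the limits. The whole-group result stands: IMMT expression is about 41% higher in bulk tumour specimens.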